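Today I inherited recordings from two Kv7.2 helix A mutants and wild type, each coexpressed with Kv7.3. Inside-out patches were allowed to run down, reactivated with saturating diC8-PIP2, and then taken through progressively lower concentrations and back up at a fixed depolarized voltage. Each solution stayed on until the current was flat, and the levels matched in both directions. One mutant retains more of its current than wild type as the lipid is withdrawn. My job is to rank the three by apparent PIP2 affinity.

I should fit ordinary concentration-response curves and rank the channels by EC50. Holding on to current during PIP2 loss can be deceptive when it is measured during a brief phosphatase pulse or receptor response, because a slowly responding channel may persist despite needing more lipid. These currents, however, reached the same plateaus on the way down and on the way up. They are equilibrium measurements at known concentrations, so a lag cannot explain them.

First, I will average the current over the flat portion at each concentration and subtract the baseline recorded after rundown in that patch.

Second, I will divide by the same patch's response to saturating diC8-PIP2. Patches contain different numbers of channels, and this puts them on a common scale.

Third, I will fit each patch with the Hill equation, I/Imax = C^n / (C^n + EC50^n), where C is the diC8-PIP2 concentration and n is the slope coefficient. I will inspect the residuals and make sure that the tested concentrations bracket each midpoint.

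Fourth, I will average log EC50 for each construct, treating the patch as the replicate. I will bootstrap patches to obtain confidence intervals for the differences between constructs.

Fifth, I will order the channels from lowest EC50 to highest, which runs from highest apparent affinity to lowest. Any pair whose difference is unresolved stays tied. If the mutant that retains current has the lower EC50, I will say plainly that it needs less PIP2.

Finally, I will report the curves with the recording voltage and subunit composition. I will call the quantity apparent affinity, because EC50 reflects gating as well as binding. The recordings in hand are enough for this ranking.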